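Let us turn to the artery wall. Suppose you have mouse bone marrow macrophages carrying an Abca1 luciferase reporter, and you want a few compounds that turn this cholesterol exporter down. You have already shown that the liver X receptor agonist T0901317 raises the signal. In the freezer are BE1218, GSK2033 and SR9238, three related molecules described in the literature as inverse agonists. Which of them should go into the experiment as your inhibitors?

You cannot tell yet. Close relatives can favour different receptor-coregulator complexes. In astrocytoma cells, BE1218 can partially activate an ABCA1 reporter while the other two suppress it. That evidence is thin and conflicts with earlier reports, so your macrophages must answer for themselves.

Run a concentration series of each compound in your own medium, beside vehicle and T0901317. Start at or below 1 µM, since some ligands give false nanoluciferase signals higher up. Now calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and keep the sign. A plateau near 100 means a full agonist, a lower positive plateau means a partial agonist, and a negative value means a suppressor. Your inhibitors are the compounds that fall below zero, beyond replicate error, at the dose you will use. Confirm them with endogenous Abca1 transcripts and viability.

For support, measure recruitment of the coactivator SRC1 to LXRβ by TR-FRET. But let the cells decide the groups, because even full recruitment can accompany only partial induction.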